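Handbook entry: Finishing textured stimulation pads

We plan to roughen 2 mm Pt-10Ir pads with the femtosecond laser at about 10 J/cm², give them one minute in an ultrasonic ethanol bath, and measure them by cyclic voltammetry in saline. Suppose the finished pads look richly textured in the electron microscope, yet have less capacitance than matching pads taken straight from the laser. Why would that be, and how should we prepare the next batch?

At this fluence, one minute of ethanol sonication breaks off pieces of the texture up to about 10 µm long, although what remains still looks well textured. It also leaves lower capacitance, and generally lower charge storage, than cleaning with a CO₂-snow (dry-ice) jet.

The reason for the electrical loss is unsettled. Breakage may contribute, but capacitance also suffers near 2 J/cm², where the main texture looks intact. Another idea, so far untested, is that sonication clears nanoparticles from valleys that the jet misses.

1. Sonicate the foil while it is blank, because it has no fragile texture yet.
2. Texture one segment, then spray it with CO₂ snow from a nozzle at about 30° to the stage. Repeat for each segment. This clears visible loose nanoparticles.
3. Omit the final bath. Snow keeps the surface shape about as stable during short-term cycling.
4. Keep spray timing consistent. Spraying during lasing raises capacitance and charge storage further, but cuts delivered energy by about a sixth and gives smoother texture.
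5. Allow for some loss. Snow removes pieces up to about 4 µm, and charge storage is generally below that of uncleaned pads.
6. Compare the methods if you change metal or conditions, since breakage is established near 10 J/cm² and the capacitance penalty at roughly 2–10 J/cm². Even a gentler bath needs checking. Sonicate three pads and snow-clean three matched ones. Image identical spots by electron microscopy before cleaning, after cleaning and after 45 voltammetry cycles in saline. Missing micron-sized features reveal breakage without explaining any electrical gap.
7. In that comparison, choose snow if it retains more texture, capacitance or charge storage with comparable stability. Otherwise keep sonicating, though a tie can mean both do damage.
8. For implants, test shedding and long-term performance first, because any retained particles could come loose later.

For the next bench batch, use snow after each segment.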